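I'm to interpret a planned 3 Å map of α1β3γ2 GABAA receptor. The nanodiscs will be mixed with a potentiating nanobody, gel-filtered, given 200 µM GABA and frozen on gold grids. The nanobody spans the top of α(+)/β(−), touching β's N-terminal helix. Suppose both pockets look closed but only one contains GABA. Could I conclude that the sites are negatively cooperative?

That would be an equilibrium claim about a sample assembled in stages, with a closure-promoting partner going in ahead of the ligand. A site shut early may stay vacant because it is hard to enter, whatever its affinity.

Here the nanobody probably tilts the β subunit it touches, bringing down loop C on the reverse face. I might mistake blocked access for one site weakening the other.

So I couldn't conclude that. Even a remote potentiator, added first, can apparently close the contacted subunit's pocket against saturating agonist. I'll check that the vacancy lies on that subunit, using an unsymmetrised map, and request a matched sample with GABA added first. If the pocket then fills, kinetic exclusion is supported. If it is empty both ways, I'll investigate negative cooperativity, along with competition and poor local resolution.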